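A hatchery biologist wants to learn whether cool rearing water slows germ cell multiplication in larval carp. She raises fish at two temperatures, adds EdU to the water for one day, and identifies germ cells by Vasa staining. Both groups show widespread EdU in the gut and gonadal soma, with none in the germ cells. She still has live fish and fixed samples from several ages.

**Can she conclude that the germ cells are dormant at both temperatures?**

She cannot, because a control in one cell type does not establish labeling in another. In zebrafish aged about 8–13 days, EdU immersion can mark most gonadal soma yet miss an expanding germline entirely. Findings differ among laboratories, and whether carp behave this way needs testing.

**How can she find out whether her zero is real?**

She should count germ cells per gonad at ages spanning the exposure, starting with normally reared fish. If the population grows while remaining unlabeled, the assay has failed. A higher dose or an injection would likewise need validating in germ cells known to be multiplying.

**What should she measure to compare the temperatures?**

She should try phospho-histone H3 staining alongside Vasa, since no analog has to enter the cells. Tyramide amplification and scoring of nucleus-wide signal matter, because metaphase and anaphase figures alone leave out prophase cells. After optimizing against a no-primary control, she calculates 100 × positive germ cells / all germ cells per gonad. This relative index must be compared at matched developmental stages, as cool water delays development.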